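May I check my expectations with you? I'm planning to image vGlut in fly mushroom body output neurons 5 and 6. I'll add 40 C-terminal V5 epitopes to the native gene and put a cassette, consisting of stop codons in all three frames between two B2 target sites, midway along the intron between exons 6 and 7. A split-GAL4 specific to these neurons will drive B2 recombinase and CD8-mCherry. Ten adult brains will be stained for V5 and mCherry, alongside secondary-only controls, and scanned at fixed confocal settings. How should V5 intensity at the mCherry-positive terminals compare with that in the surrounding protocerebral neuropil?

The comparison depends on the tag being off wherever B2 is absent, so it helps to follow the unexcised cassette through to protein. Stop codons act only when a ribosome reads them. Yours sit midway along an intron, which is removed before translation, and neither they nor the B2 sites supply a splice acceptor or transcription terminator. Exon 6 should therefore join exon 7 normally, giving full-length vGlut with all 40 V5 epitopes. Blocking a small leak would be a matter of tuning, but here essentially every correctly spliced transcript escapes the stop. B2 merely shortens an intron that was being discarded anyway.

The staining steps are unlikely to alter that picture. Fixation and antibody penetration can favour superficial terminals, and mCherry can bleed into a poorly separated channel, but neither should hide widespread labelling from such a sensitive tag. Your secondary-only controls will look clean because they lack anti-V5, so they cannot tell you whether the switch works. Fixed confocal settings will simply record the unwanted signal consistently.

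You should expect V5 throughout the glutamatergic neuropil, with the mCherry-positive terminals broadly comparable to neighbouring glutamatergic terminals. They may be locally brighter or dimmer according to bouton density and native vGlut content, but there will be no recombinase-dependent enrichment, and you will struggle to assign signal to your neurons.

I would redesign before making the flies. Put a B2-flanked cassette with strong polyadenylation signals in the 5′ untranslated exon, or give the intronic cassette a strong splice acceptor ahead of its stops and a polyadenylation signal after them, all between the B2 sites. Either version disables that allele until excision, so keep it heterozygous. Then stain brains carrying the allele without B2 using both antibodies, and confirm that they are dark.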